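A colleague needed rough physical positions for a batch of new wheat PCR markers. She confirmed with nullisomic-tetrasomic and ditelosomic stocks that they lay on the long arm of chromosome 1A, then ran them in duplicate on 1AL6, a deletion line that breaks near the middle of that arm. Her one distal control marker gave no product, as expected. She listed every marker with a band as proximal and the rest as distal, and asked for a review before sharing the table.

The distal calls are supported, but the proximal calls need to be redone. The breakpoint of 1AL6, at fraction length 0.56, describes a chromosome seen under the microscope, whereas PCR finds its template anywhere in the genome. This line retains some markers from the 0.61–1.00 bin, so a band in it does not prove a proximal position. Duplicates and arm controls cannot expose this, and a single distal control may be among the sequences that really were lost.

She should relabel the amplifying markers "1AL, bin unresolved" and score the batch on 1AL1 (0.17) and 1AL3 (0.61), including several known distal markers spread along the arm. Losses should be nested, meaning that anything missing from a longer arm is also missing from every shorter one.

Bins then come from those two lines. A band in both means centromere to 0.17, a band in 1AL3 alone means 0.17–0.61, and no band in either means 0.61–1.00. The evidence on 1AL6 is limited, but running it alongside will show how her own stock behaves.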